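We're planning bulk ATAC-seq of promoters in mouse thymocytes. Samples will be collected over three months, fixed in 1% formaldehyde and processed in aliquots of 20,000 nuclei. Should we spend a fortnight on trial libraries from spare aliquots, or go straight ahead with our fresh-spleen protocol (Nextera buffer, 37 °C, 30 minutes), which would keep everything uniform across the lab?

That uniformity would put two differently prepared materials through conditions chosen for just one. Equal treatment then handicaps whichever is further from its own best conditions. Lung cell culture has a good example. The support cells that primary alveolar cells need make stem-cell-derived ones lose their identity markers, so growing both identically understates how alike they are.

Your fixed nuclei may be the handicapped party, and temperature the condition. If so, you would get muted promoters and probably blame the thymus samples.

Spend the fortnight. In human lymphoblastoid cells, fixation reverses the response to heat: going from 37 °C to 55 °C lowers transcription start site enrichment in native nuclei but lifts it about 1.5-fold in fixed ones. Thymocytes need checking, so tagment matched fixed aliquots for 30 minutes at both temperatures, and reverse crosslinks at 65 °C for 15 hours with SDS and proteinase K. Compare enrichment, mitochondrial fraction and reads in a pooled peak set together. If the gain appears, use 55 °C for the whole series, budgeting for extra mitochondrial reads and a small loss of enhancer coverage.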